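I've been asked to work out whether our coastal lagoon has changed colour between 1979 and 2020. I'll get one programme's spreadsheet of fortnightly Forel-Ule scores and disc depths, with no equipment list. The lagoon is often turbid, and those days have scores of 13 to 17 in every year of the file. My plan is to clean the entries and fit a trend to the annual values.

Does the absent equipment list matter? It would if years of turbid water had produced almost nothing from class 12 upwards. Then I couldn't tell greener water from crews leaving out the Ule set, which supplies classes 12-21, and a trend across the end of those years would be unresolved.

Here, though, turbid days reach 13 to 17 every year, right from the start. A missing upper set is unlikely, and there is no suspect period to exclude. I'll remove anything outside 1-21 and fit 1979 to 2020 in full.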